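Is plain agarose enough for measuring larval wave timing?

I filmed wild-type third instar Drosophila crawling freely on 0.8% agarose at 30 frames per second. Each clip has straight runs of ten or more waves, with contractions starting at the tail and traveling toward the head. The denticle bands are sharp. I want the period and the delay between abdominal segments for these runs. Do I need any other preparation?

Filming unrestrained larvae falls short when you need backward crawling, since they rarely reverse for more than two waves. That is when you would leave a filament of dental floss tied around the thorax to induce longer bouts. Your waves travel from tail to head, so this is forward crawling, and you have plenty of cycles. Use your existing clips. Measure the lengths of A1–A7 and find A7's dominant frequency f, giving the period 1/f. Where coherence with A7 is significant, divide the unwrapped phase in degrees by 360f. Regress these delays against segment number and report the slope's magnitude.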